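The primers HepF300 and HepR900 were designed to detect Hepatozoon, a blood parasite of reptiles. Given blood that also contains Schellackia, they preferentially copy that relative, even when it is sparse, and Hepatozoon can go unseen. A template's showing thus depends on what shares its tube, whatever the primer designer expected.

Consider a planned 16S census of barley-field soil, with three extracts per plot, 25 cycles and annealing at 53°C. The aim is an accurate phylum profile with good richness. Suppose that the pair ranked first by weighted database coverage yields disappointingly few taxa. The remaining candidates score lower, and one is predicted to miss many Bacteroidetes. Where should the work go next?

Here too, templates compete for a single primer pair, and the ranking ignores who the competitors are. One soil group may be dominating as Schellackia does, in which case deeper sequencing would leave the proportions just as skewed. Under another pair, the supposedly disadvantaged Bacteroidetes might become the winners, possibly through tolerant annealing. Trusting the ranking could mean overlooking a richer profile, or mistaking an overestimate for an underestimate.

Test the lower-ranked pairs, recognising that a phylum forecast to be scarce in the reads can instead be overabundant. Repeat the ranking with unweighted mismatch counts, which on limited evidence follow sequencing better. Put identical extracts through every pair and through qPCR for total bacteria, Bacteroidetes and the dominant groups. Read share divided by qPCR share should lie near one, so investigate high and low ratios alike, and select on that agreement together with richness at equal depth.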